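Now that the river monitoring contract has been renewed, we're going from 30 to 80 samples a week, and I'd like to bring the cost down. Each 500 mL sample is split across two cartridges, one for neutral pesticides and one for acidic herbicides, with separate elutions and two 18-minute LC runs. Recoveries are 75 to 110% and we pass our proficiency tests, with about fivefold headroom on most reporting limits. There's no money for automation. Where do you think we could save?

I'd spend some of that headroom on smaller samples, then move to one cartridge. Labour and cartridges are probably your biggest costs.

1. Halve the volume per cartridge, from 250 to 125 mL. This halves loading time and leaves about 2.5-fold headroom on most compounds. Check those with the tightest limits first, and recover sensitivity with a larger injection if needed.

2. Extract both groups together, saving 80 cartridges and elutions a week. Start with a 200 mg polymeric cartridge such as HLB, acidify to pH 2.5 to 3, wash with water, dry, and elute with two 4 mL portions of methanol. Acidify just before loading, since some sulfonylureas degrade in acid. Watch clopyralid, picloram and dicamba for breakthrough, and add an ethyl acetate elution if hydrophobic neutrals are low.

3. Combine the LC runs if instrument time is limiting. Two runs for 80 samples take 48 hours a week before QC, and one takes 24. This needs MS/MS with fast polarity switching and a compromise mobile phase, such as 0.01% formic acid. If the acids lose too much signal, inject the same extract twice with shorter gradients.

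If you have a sensitive triple quadrupole, first spend a day trying direct injection of 100 µL of centrifuged river water spiked at your reporting limits. If either group passes, you can drop its extraction entirely, which is better than merging them. If neither that nor the shared cartridge works, keep both cartridges at the smaller volume and get bulk quotes.

Before switching, compare old and new methods on about 20 samples, including your most humic water, with spikes at the reporting limit and leftover proficiency material. Acidic loading retains more humic matter, so recheck suppression of the neutrals. Keep your current QC frequency, and confirm whether the client or accreditation body must approve the change.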